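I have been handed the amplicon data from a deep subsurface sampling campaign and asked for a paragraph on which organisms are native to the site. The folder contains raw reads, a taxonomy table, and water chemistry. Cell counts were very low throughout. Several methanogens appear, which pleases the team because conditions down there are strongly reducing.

The usual first move would be to strike out the published contaminant genera and keep whatever suits the chemistry. But those lists grew out of work on bacteria, and extraction blanks can contain archaea too, methanogens included. I would be crediting these organisms with passing a test they could hardly fail.

What I really need is this campaign's own controls, sequenced with primers that see archaea. I will ask for field, drilling water, extraction, and no-template controls, run with each sample primer set. An empty gel lane will not do.

Then I will line up exact variants in the unfiltered table and compare how often and how strongly each appears. If one occurs in a blank, I will check for spillover from a rich sample before discarding it. SourceTracker and a fresh extraction will give me second opinions.

I can write "probable resident" for recurring variants that the controls lack. If nobody kept controls, I will try leftover reagents from the same lots, but my paragraph will say that contamination could not be excluded.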